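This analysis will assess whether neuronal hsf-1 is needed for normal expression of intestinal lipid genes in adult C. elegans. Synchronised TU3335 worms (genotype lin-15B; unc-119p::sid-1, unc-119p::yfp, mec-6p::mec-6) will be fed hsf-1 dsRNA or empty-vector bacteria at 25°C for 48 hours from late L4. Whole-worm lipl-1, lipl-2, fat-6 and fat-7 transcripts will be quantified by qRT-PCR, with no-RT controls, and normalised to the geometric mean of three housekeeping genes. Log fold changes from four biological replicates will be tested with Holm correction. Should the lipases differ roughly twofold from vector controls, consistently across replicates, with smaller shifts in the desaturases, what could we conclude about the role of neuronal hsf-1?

Attributing a feeding RNAi effect to neurons requires that other tissues cannot respond. Neuron-restricted RNAi achieves this with a sid-1 loss-of-function background, in which unc-119p::sid-1 restores dsRNA import only where the transgene is expressed.

The stated TU3335 genotype lacks that property. Endogenous sid-1 is intact, so the transgene adds neuronal sensitivity to a worm whose other tissues still respond, and lin-15B further enhances RNAi. Extra neuronal SID-1 may reduce silencing elsewhere somewhat, but cannot be relied on to abolish it. The intestine meets the ingested dsRNA first, responds strongly to feeding RNAi, and expresses both hsf-1 and the lipid genes being measured. Substantial intestinal knockdown over 48 hours is therefore expected, and could readily produce a twofold change on its own, particularly at 25°C, where demand on HSF-1 is greater.

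Leak of the unc-119 promoter into the epidermis could also blur the assignment, but it adds little here. The epidermis already imports dsRNA through its own SID-1, so even a perfectly neuronal promoter would leave the problem intact. Consistent replicates and careful normalisation would establish the expression change without locating its cause.

The result would show that systemic hsf-1 knockdown in adults alters lipl-1 and lipl-2 expression, with smaller effects on the desaturases. It would not establish that neuronal hsf-1 is required. That needs a repeat in a sid-1 mutant with neuronal rescue, such as TU3401, with tissue restriction verified and a sid-1 mutant lacking the transgene as a negative control, ideally alongside intestine-restricted RNAi. Neuron-specific degradation of tagged HSF-1 would provide an independent test.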